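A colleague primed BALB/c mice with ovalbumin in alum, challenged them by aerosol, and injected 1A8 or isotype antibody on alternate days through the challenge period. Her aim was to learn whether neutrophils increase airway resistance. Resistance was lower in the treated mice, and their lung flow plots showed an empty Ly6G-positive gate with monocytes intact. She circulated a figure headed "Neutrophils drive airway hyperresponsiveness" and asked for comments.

The heading goes beyond the evidence, chiefly because nobody counted eosinophils. This protocol fills the lung with them, and in such lungs many can express Ly6G and be lost under 1A8. Intact monocytes say nothing about that. I recommend four additions.

1. Stain for Ly6G on lung eosinophils from challenged mice that received no 1A8. Include a fluorescence-minus-one control, since the signal may be dim. Expression varies between models, and naive lungs may mislead.

2. Rebuild the gates without Ly6G. Bound antibody can empty that gate simply by masking the epitope, and requiring eosinophils to be Ly6G-negative hides the susceptible ones. Define eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. Look for neutrophils among the remaining CD11b-high, Ly6C-intermediate cells, and confirm both identities on cytospins.

3. Obtain absolute numbers of eosinophils, neutrophils and CD4 T cells per lung. Calculate each percent loss as 100 × (1 − treated count / isotype count). This comparison decides whether more animals are needed.

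4. If eosinophils declined, add anti-CCR3 and its matched isotype. It must leave neutrophils intact and reduce eosinophils at least as far as 1A8 did.

A neutrophil contribution is supported if 1A8 preserved eosinophils, or if adequate eosinophil depletion leaves resistance unchanged. If both antibodies lower resistance, eosinophil loss could account for both effects, and giving 1A8 to eosinophil-deficient mice could expose a separate neutrophil role. Should neither work in the repeat, neither cell appears necessary at that depth of depletion, and CD4 T cells and IL-13 are the next candidates.

A fall in eosinophils would not itself prove that they cause the phenotype. Nor would it prove direct depletion, since neutrophils may help recruit them. For now, the legend should read, "Anti-Ly6G treatment reduced airway resistance, implicating Ly6G-expressing cells that may include neutrophils and eosinophils."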